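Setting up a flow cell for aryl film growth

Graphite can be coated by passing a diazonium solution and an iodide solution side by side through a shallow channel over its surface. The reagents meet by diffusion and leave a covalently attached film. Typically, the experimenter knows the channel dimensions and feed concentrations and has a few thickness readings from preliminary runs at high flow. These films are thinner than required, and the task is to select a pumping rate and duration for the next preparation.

Thickness peaks at an intermediate flow, so continually slowing the pumps is unreliable. Very fast flow allows little mixing or reaction. Slow flow allows the byproduct iodine to accumulate, and iodine traps the aryl radicals that build the film. Where trapping dominates,

[radical] ≈ production rate / (k[I₂]), with k about 10¹⁰ M⁻¹ s⁻¹.

Either extreme can give only a monolayer, and extrapolation from fast runs can overpredict thickness two- to threefold.

1. Calculate residence time as channel volume divided by the sum of the inlet flows. With 10 mM reagents, begin near 0.2 seconds.

2. Test faster and slower flows for equal durations until the best setting has a thinner film on each side. This is the most important step. If it is impractical, retain the best flow already measured.

3. Make every comparison at the same channel position, using atomic force microscopy that resolves 1 nm steps. Scratch down to graphite if there are few holes. The Raman D/G ratio reflects bonds to the substrate and cannot rank multilayer thickness.

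4. Measure along the channel. A rise followed by a decline warns against slowing further. A thinner film on the iodide side is normal.

5. Hold the chosen flow and lengthen the run, which leaves the steady solution composition unchanged. Expect the first layer within a minute, but allow a couple of hours for roughly 3 nm.

6. If continuous coverage is the priority, use about one second of residence for about an hour.

7. If predictions are needed, model radical production, grafting, iodine formation and trapping with no-slip walls, using concentrations beside the substrate. Fit the grafting and iodine formation constants to thickness profiles, then check a flow withheld from the fit.

The exact optimum is uncertain and can move with geometry and concentration, which is why step 2 is needed. The iodine explanation rests on kinetics and fitted modeling. The reversal should not be assumed where no byproduct consumes the intermediate.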